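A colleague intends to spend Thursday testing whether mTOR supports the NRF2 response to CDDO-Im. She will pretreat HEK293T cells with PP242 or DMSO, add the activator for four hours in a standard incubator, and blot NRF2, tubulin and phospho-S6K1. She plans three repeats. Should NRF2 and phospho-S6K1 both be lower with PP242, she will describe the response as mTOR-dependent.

The replication is sound, but the design cannot support that description. Losing phospho-S6K1 shows that mTORC1 was inhibited, and leaves open why NRF2 fell. Under these culture conditions, PP242 stops drug-induced NRF2 buildup, while the response survives Torin1, rapamycin and removal of serum and amino acids. Other labs' results are mixed, so she should test that contrast herself.

The most valuable addition is Torin1, another active-site inhibitor, starting at 250 nM. She should also include 20–100 nM rapamycin and starvation, with every condition run with and without CDDO-Im. Induction is the difference in tubulin-normalized NRF2 within each pair, judged against DMSO.

She should add phospho-4E-BP1 and phospho-AKT Ser473 blots, and titrate both active-site inhibitors until Torin1 matches or exceeds PP242 on all three markers. Doses severalfold beyond the first blank lane guard against hidden activity.

A block unique to PP242 would probably be off-target, though fuller mTORC1 inhibition remains possible. A shared block would call for genetic confirmation. I recommend expanding Thursday's experiment and reserving "mTOR-dependent" until the drugs and genetics agree.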